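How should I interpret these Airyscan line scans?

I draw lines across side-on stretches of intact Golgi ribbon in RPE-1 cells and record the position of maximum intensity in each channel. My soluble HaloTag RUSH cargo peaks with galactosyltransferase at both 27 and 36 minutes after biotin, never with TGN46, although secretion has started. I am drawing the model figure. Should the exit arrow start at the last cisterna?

Best answer: Hold off on the arrow. Unresolved cis and trans-Golgi network (TGN) pools can blur into one intermediate peak, so your cargo may already be collecting in the TGN. Repeat the scans around 60 minutes, once ER supply has run out, looking for TGN46 overlap. Resolve the 36-minute distribution by immuno-electron microscopy. Then give the cargo a cleavage site for furin, a mainly TGN protease, and test whether secreted protein is all cut while cellular protein stays mostly whole. Labs disagree on how general this is, so let these checks together decide your figure.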